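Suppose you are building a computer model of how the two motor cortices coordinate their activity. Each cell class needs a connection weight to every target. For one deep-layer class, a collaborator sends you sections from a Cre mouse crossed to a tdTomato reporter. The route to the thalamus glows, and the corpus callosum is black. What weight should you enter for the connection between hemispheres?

If you enter zero, your model rules out something the pictures never could. Reporters can show thick bundles and miss scattered axons completely, so that glowing route proves little about sensitivity. We don't know how often this happens, so have your collaborator check. Ask for large injections of a strong, green, Cre-dependent virus into one hemisphere. After three to four weeks, they should confirm that the right cells are labeled and search the opposite cortex as well as the callosum. Until then, treat the weight as unknown and try a range.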